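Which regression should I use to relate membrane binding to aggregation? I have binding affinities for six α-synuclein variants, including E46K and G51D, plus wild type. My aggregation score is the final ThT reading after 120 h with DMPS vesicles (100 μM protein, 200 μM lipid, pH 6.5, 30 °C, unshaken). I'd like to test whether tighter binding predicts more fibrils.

Remeasure the scores before fitting anything, because their order may reverse. E46K and G51D can idle or pause for 200–300 h, then reach 50 times the wild-type fluorescence. Collect at least 400 h, leaving time for 600 h, with wild type's plateau under 1% of full scale. Track structure by circular dichroism from the outset, adding electron microscopy at 200, 400 and 600 h, since fibrils change during flat stretches. Then regress at several shared times. For "more fibrils", use soluble protein lost as your response, because brightness doesn't measure yield.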